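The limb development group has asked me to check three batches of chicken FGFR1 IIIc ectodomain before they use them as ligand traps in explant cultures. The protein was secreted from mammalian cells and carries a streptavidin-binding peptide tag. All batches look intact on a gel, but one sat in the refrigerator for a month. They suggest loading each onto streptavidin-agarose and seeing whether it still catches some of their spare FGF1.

I could end up approving a dead batch that way. FGF1 can be retained strongly by streptavidin-agarose alone, so finding it in the eluate would not show that the trap works. I will ask for FGF2. It is the more basic protein, but charge is a poor guide to what these beads retain.

My plan is to load equal resin volumes with each batch and leave one further portion bare. Every portion will sit with 5 µg FGF2 at 4°C for an hour. The washes will be Tris-saline lysis buffer with 0.3% Nonidet P-40, then PBS. After elution in Laemmli buffer, I will blot for ligand and ectodomain and score each batch as ligand above the bare-bead level per unit of captured ectodomain.

Support for this recipe is slim, and a chicken ectodomain may behave differently. I therefore want to see the freshest batch clearly outpull bare beads before I judge the old one. If the group needs an answer for FGF1 specifically, I will first try that ligand by itself on several supports, with and without blocking.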